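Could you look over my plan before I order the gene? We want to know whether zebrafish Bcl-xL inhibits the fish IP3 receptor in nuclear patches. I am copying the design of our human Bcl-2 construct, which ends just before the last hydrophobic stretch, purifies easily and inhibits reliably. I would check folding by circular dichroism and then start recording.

That last hydrophobic stretch is the membrane anchor. Purified Bcl-2 inhibits without it, but human Bcl-xL appears to need it, so your design risks a false negative. The evidence is limited, and fish may differ.

Order the complete coding sequence with an N-terminal His6 tag. Measure the purified protein's intact mass, because the tail can be clipped during expression. Then confirm that it suppresses Bax-mediated liposome leakage, since circular dichroism can look normal for inactive protein. Record with that preparation first, keeping your shorter version for comparison.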